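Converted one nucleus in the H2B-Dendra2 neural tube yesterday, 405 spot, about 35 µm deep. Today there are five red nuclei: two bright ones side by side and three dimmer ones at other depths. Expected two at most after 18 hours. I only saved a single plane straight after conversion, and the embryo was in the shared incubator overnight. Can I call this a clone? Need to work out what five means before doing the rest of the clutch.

No, not yet. My best bet is that the bright pair are daughters of your target, and the three dim nuclei come from cells partly converted above and below it. The 405 beam converts along its whole cone, which a single plane would miss. Extra divisions are less likely given your expected timing and the uneven brightness, since sisters inherit about equal H2B. Incubator light should give widespread faint red.

Before doing the rest of the clutch:

1. Take a red and green stack of this embryo, including distant tissue. Dim nuclei near the original beam path suggest off-target conversion, while red elsewhere suggests ambient light. Compare red to green ratios, because depth also dims the signal.
2. Convert a test embryo with yesterday's settings and take stacks before and immediately after, at about 2 µm steps through the tube. Extra red nuclei would confirm the problem.
3. Reduce the dose, using a high-NA objective and superficial targets. If neighbours still convert, switch to primed conversion, which needs blue and red light together and so acts mainly at their shared focus. An ordinary confocal can do it with an objective of about NA 1.3, within about 50 µm of the coverslip. Scan a 4 to 5 µm circle in the nucleus at top speed for up to a minute, with 473 nm at 2 to 4 µW and 635 nm at 1 to 2 mW simultaneously, measured at the sample (488 and 640 are worth trying). Nuclei this packed may still be caught, so check side views and normal division in a spare embryo.

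Then keep only embryos with one red nucleus in the starting stack, and incubate them in foil alongside an unconverted sibling. An intermediate stack or two will help confirm divisions. Record yesterday's embryo as ambiguous and leave it out of clone counts.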